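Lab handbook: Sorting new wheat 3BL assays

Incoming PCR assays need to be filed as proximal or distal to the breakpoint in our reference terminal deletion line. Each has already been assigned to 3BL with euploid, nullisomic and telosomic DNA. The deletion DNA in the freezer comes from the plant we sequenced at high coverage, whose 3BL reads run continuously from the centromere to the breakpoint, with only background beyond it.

1. Use this line alone. Lines characterized only by banding can hide a reattached distal fragment, so their positives need confirming in less deleted lines. Here, sequencing has already shown a simple terminal loss.
2. Run each assay on deletion DNA, euploid DNA and water, because the controls expose assay failure and contamination.
3. Include a control amplicon from another chromosome, so that a failed reaction is not scored as an absence.
4. File retained markers as proximal and missing markers as distal, because this DNA contains only the proximal part of the arm.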